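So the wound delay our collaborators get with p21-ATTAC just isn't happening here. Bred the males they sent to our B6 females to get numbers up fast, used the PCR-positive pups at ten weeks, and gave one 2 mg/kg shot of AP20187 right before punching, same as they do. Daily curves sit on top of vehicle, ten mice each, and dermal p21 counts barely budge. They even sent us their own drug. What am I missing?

My best bet is transgene dose. Crossing to B6 made every positive pup heterozygous, and a presence-or-absence PCR wouldn't flag that. A single 2 mg/kg shot can delay closure in homozygotes yet fail in heterozygotes, probably because one copy makes too little caspase fusion protein. Results vary between labs, so let clearance in your mice decide. Ask what zygosity and background your collaborators use, along with age and sex.

- If they use homozygotes, intercross your carriers for a quarter homozygous pups, or cross carrier females to a confirmed homozygous male for half. Genotype by copy-number qPCR or an assay that detects both alleles.
- If they use heterozygotes, your cross may have changed the background, so breed to their strain.
- If the genetics match, compare drug preparation, since AP20187 can precipitate. A usual vehicle is 4% ethanol, 10% PEG-400 and 2% Tween in water, injected within 30 minutes of mixing.

The quickest test is to get a few of their experimental mice and run them beside yours, with three or four each on drug and vehicle. Count dermal p21 cells at about 24 hours. Clearance only in theirs implicates the mice, while failure in both points to preparation, injection or staining.

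Keep dosing at wounding and compare closure over days 1 to 3, since p21 cells appear within hours and seem to matter most early. If you must use heterozygotes, pilot daily dosing for the first three days, and confirm clearance before running more healing curves.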